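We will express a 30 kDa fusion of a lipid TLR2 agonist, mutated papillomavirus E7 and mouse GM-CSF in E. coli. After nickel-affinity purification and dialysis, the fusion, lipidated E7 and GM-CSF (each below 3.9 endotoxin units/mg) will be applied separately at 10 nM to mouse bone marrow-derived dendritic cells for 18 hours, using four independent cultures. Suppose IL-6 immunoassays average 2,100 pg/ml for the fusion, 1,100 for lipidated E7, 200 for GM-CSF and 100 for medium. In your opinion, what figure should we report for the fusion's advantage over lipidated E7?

The comparison is made at equal molarity, which is the right basis because each molecule of the fusion or lipidated E7 carries one TLR2 agonist unit. The raw means give 2,100 divided by 1,100, or 1.9-fold. Subtracting the 100 pg/ml found with medium alone leaves induced responses of 2,000 and 1,000 pg/ml, a ratio of 2.0.

Because the proteins come from E. coli and dendritic cells respond readily to endotoxin, it is worth checking whether contamination could be inflating that ratio. It would have to be present at a stimulatory dose, and more so in the fusion wells. A 30 kDa protein at 10 nM is 0.3 µg/ml, so a limit of 3.9 units/mg corresponds to less than about 0.0012 units/ml. That is roughly 0.1 pg/ml of lipopolysaccharide, far too little to account for an extra 1,000 pg/ml of IL-6. No adjustment is needed.

GM-CSF alone adds only 100 pg/ml above medium, so its direct effect is small beside the gap between the two lipidated proteins. There is no reason to subtract it in any case, since the GM-CSF portion is part of the molecule whose advantage you are measuring.

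For the uncertainty, calculate the ratio within each of the four independent cultures, then take the geometric mean and its 95% confidence interval. This preserves the pairing and keeps differences in overall responsiveness between cultures from obscuring the comparison. The final value may differ slightly from the ratio of the averages.

On these numbers, report that the fusion induces about twice as much IL-6 as lipidated E7 at 10 nM over 18 hours: 2,100 versus 1,100 pg/ml, which is 1.9-fold as measured and 2.0-fold above background.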